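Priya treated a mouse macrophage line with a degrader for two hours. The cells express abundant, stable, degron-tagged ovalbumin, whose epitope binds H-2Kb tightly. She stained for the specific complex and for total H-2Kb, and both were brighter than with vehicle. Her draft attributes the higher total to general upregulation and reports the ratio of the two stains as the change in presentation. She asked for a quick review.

The ratio may cancel part of her effect. Peptide supply can limit surface class I, so rapidly degrading this antigen can add H-2Kb complexes. Dividing by the total shrinks the induction by the total's own fold increase. She should report the specific signal minus that of stained antigen-free cells, with totals shown separately. She should also stain H-2Db and give parental cells degrader and vehicle. A rise confined to H-2Kb in expressing cells supports increased peptide supply. Evidence for rising totals comes from one cell line, so she needs these controls.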